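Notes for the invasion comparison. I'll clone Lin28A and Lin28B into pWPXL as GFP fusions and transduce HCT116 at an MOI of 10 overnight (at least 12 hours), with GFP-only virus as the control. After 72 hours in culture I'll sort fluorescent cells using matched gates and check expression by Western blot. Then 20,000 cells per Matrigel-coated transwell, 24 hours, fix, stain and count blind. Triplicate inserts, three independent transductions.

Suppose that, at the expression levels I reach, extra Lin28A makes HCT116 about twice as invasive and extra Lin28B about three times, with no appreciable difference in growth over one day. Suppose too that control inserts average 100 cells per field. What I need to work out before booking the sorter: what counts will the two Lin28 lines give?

Expect roughly 200 cells per field for Lin28A and 300 for Lin28B, against 100 for the GFP control, with ordinary scatter between inserts and transductions.

Each insert starts with 20,000 cells, and the lines grow alike over the 24 hours, so counts should scale with invasiveness. Sorting removes untransduced cells that would dilute the effect, and the GFP-only line shares the transduction and sorting stress.

Could the GFP inactivate either protein and pull the counts back towards 100? It would have to prevent the cold-shock domain or zinc knuckles from folding or reaching RNA. GFP folds as a separate unit, and both Lin28 proteins have flexible ends outside those domains, so a terminal fusion is generally well tolerated. There is no particular reason to expect inactive protein here, and the planned Western will show whether the fusions are full length.

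Book the sorter for 72 hours after each of the three transductions. Triplicate inserts need 60,000 cells per line each time, plus enough for the blot and for losses during recovery.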